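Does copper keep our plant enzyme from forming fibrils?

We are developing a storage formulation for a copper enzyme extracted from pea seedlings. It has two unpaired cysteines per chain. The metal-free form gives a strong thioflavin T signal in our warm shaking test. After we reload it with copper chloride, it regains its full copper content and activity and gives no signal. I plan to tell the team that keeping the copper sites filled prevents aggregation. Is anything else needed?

Best answer: You still need to show that reloading changed only the metal. Copper can oxidize unpaired cysteines for good without spoiling either of your checks. In superoxide dismutase, thiol loss can accompany a resistance to aggregation that naturally metalated protein lacks. That link is correlational and may not extend to your enzyme, so test it.

Take enzyme straight from purification, measure its copper, and find a stress that aggregates it. Apply that stress to the reloaded material, both before and after stripping it again.

Alongside this, compare the thiols of the untreated, metal-free and reloaded forms. Mix each at 0.5 mg/ml with 1% SDS and 3 mM newly dissolved 5 kDa maleimide-PEG, hold at pH 7 and 37 °C for three hours, and run SDS-PAGE. Tagged cysteines slow migration, so less shifting than in untreated enzyme indicates thiol loss.

Your claim holds if thiols are unchanged and stripping brings aggregation back. If not, use untreated versus metal-free enzyme and quote the actual occupancy. Meanwhile, report only that fluorescence did not rise during the test, with binding and modification still undistinguished.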